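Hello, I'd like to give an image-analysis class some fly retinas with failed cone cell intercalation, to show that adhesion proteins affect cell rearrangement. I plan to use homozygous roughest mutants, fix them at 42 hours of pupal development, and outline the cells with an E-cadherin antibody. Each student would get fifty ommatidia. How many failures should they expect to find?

Your stock has no cell that differs in genotype from the one beside it. Rearrangement probably works like a tug of war between junctions, where weakening both teams needn't change the result. In roughest homozygotes the cone cells can intercalate normally, so your students may find next to no failures and leave believing that the protein is irrelevant.

Roughest's influence appears when particular cells lack it and their neighbors keep it. Make small, marked FLP/FRT clones with your allele, and have students sort ommatidia by which cells are mutant, including those around the quartet. Expect roughly two thirds to be defective when both primary pigment cells are mutant, up to two fifths when the polar and equatorial cone cells are, and few with one mutant anterior or posterior cell. Keep those tallies separate, and supply wild-type clusters and homozygotes for comparison.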